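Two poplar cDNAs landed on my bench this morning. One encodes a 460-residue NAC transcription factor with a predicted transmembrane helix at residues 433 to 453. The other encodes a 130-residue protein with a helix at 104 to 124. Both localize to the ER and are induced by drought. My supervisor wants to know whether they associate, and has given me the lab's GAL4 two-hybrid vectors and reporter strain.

These look tail-anchored. Cloning just the soluble parts is tempting with nuclear reporters, but the anchors may form the binding surface or position the partners, and removing them could leave me with a complete false negative. Intact proteins of this kind can interact selectively in GAL4 assays, although how they reach the reporters is unknown.

First, I will check the predicted topology, looking for additional helices or luminal domains. I would remove only a cleavable signal peptide, if present.

Second, I will clone residues 1 to 460 and 1 to 130 through their native stops, with GAL4 domains at the N-terminus, each as bait and prey. These four constructs are the primary test.

Third, one extra reverse primer per gene will give four matching constructs, stopping after residues 432 and 103. They test anchor dependence and provide a fallback.

Fourth, I will plate both intact, each singly truncated and both truncated, in both orientations, scoring histidine and the stricter adenine selection. I will blot for expression.

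Fifth, I need empty vectors, especially as the NAC bait may autoactivate, plus an unrelated tail-anchored ER protein and ideally a close relative. Soluble controls cannot expose sticky helices.

If only anchored pairs grow, with clean controls and expressed deletions, the signal requires the anchor region. That would not prove helix contact, since deletion also changes localization. If the truncated pair grows, the cytosolic domains suffice. If the unrelated control grows, I will suspect stickiness. If nothing grows, I will try split-ubiquitin.

For mapping, I will trim from the N-terminus, keep the anchor and repeat the controls, because fragments can gain new partners.

Finally, I will confirm positives by co-localization and reciprocal co-immunoprecipitation, using N-terminal tags and comparing anchored with anchorless protein. The evidence behind this design is narrow, so I cannot assume my pair needs its anchors.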